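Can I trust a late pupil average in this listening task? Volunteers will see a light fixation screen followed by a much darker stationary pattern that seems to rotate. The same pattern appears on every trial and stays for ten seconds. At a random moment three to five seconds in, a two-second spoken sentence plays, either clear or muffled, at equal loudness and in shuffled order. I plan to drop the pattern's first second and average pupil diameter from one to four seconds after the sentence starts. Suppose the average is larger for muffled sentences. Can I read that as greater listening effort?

Align each trial to the start of the sentence and score the later window, just as you propose. It suits this design.

Dropping the first second causes trouble when the pictures themselves are being compared. When people briefly view luminance-matched stimuli after a brighter screen, their pupils keep dilating to photographs and movies, but constrict to static motion illusions and then widen again. The responses separate about a third to half a second after onset, so a late window loses most of that dip, whose cause is unknown.

Your pattern, however, is the same on every trial, and the manipulation arrives unpredictably several seconds later. Whatever the pattern does to the pupil at onset, it does in both conditions. The first second cannot contain a response to a sentence that has not yet played.

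The ordinary analysis goes as follows.

1. Mark blinks and tracking losses, and apply the same interpolation and rejection rules to both conditions.
2. Subtract each trial's mean diameter over the 500 ms before the sentence, so that you measure change from the level just before listening.
3. Average the corrected trace from one to four seconds after the sentence starts. Fix this window before seeing the main results.
4. Average those scores by condition within each listener, and take the muffled score minus the clear score.
5. Report the mean difference across listeners with its confidence interval, alongside the traces aligned to the sentence.

If that difference is reliably positive, the picture's onset cannot account for it, because both conditions share the picture and the range of delays. Keep your window, and report greater dilation to muffled speech, consistent with greater listening effort.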